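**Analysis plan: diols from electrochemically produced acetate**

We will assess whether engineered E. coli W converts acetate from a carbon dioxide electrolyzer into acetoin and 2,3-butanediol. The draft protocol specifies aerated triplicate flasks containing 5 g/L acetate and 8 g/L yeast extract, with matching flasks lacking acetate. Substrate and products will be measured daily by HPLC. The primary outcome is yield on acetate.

We will retain the controls but replace the medium. Yeast extract can sustain growth while almost no diol comes from acetate, a failure that subtraction can only reveal. Cultures will instead receive buffered mineral medium, vitamins and one initial 0.88 g/L dose of aspartate. A host lacking ldhA and adhE is preferred despite aeration. Yield will equal summed diols with acetate, minus summed diols without, all divided by acetate consumed. Because supporting evidence covers few strains, we will titrate aspartate from zero, with and without acetate.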